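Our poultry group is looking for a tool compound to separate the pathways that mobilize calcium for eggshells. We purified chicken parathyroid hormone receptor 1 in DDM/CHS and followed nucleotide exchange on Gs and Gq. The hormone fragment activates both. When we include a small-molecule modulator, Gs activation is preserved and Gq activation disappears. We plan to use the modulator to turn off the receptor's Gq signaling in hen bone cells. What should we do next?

First find out whether Gq still drops out when the receptor has lipid around it. Micelles can silence one coupling under a particular ligand combination, and neither CHS nor a healthy Gs signal rules that out. You could otherwise treat bone cells with a compound that leaves Gq working.

Transfer some of your current stock into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1. Assay it alongside the detergent stock, at a temperature well below that which halves ligand binding in half an hour. Give each G protein buffer, hormone, modulator, and hormone plus modulator, titrating to saturation. Judge responses against the matching environment's buffer control by Dunnett's test.

Follow with those four treatments in cells carrying the full-length chicken receptor, using IP1 for Gq and cAMP for Gs.

Adopt the tool if Gq suppression survives both tests with Gs intact. Should lipid bring Gq back, the suppression depended on the assay environment. Such rescue has little documentation across receptors, so only your own comparison can settle it for this one.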